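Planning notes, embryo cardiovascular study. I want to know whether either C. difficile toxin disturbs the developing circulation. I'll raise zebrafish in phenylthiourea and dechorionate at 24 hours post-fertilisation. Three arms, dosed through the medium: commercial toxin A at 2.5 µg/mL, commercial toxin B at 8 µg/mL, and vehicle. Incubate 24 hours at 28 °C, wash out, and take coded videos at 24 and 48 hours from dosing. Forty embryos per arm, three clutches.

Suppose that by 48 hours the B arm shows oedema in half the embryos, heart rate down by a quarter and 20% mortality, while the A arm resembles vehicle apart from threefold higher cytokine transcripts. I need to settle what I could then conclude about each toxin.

Oedema, death and cytokine induction are also what LPS can produce, so could the preparations carry enough? C. difficile makes no LPS, so it would have to come from an expression host or handling. Even a generous 1% by mass would give only 0.025 µg/mL in the A arm and 0.08 µg/mL in the B arm. Zebrafish embryos are notably insensitive to LPS by immersion: inflammation typically takes roughly micrograms to tens of micrograms per mL, and death tens to hundreds. The contaminant would have to rival or outweigh the toxin itself, which is implausible for purified protein. LPS would not explain either arm.

I could conclude that toxin B at 8 µg/mL disturbs the developing circulation, with oedema in half the embryos, a 25% fall in heart rate and 20% mortality by 48 hours. Toxin A at 2.5 µg/mL provokes an inflammatory transcriptional response without detectable cardiovascular disturbance over the same period. I'll state each finding with its concentration, since the doses differ about threefold, and proceed with the three arms.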